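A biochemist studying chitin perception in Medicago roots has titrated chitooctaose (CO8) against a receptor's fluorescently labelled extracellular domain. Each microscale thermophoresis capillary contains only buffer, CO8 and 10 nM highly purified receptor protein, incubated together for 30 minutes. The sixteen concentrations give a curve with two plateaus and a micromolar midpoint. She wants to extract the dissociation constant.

The capillaries contain purified receptor and no root tissue or exudate. Applied CO8 overstates exposure when chitinases are present, as on living Medicago roots, which can destroy about half in 10 minutes. Nothing here supplies those enzymes, so the ordinary binding derivation applies and no chitinase inhibitor is needed.

For one site at equilibrium, Kd = [R][L]/[RL], where R is free receptor, L is free CO8 and RL is their complex. Total receptor equals [R] + [RL]. Substituting gives the occupied fraction, f = [L]/(Kd + [L]).

The receptor can bind at most 10 nM CO8, which is negligible beside a micromolar midpoint. Free CO8 can therefore be replaced by the pipetted concentration, c. Because the signal is a weighted average of the free and bound receptor signals, it follows that signal = unbound + (bound − unbound) × c/(Kd + c).

She should fit this equation to all sixteen concentrations, inspect the residuals for departures from single-site binding, and report Kd with its uncertainty from independent titrations. That value describes the isolated domain's affinity in this buffer.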